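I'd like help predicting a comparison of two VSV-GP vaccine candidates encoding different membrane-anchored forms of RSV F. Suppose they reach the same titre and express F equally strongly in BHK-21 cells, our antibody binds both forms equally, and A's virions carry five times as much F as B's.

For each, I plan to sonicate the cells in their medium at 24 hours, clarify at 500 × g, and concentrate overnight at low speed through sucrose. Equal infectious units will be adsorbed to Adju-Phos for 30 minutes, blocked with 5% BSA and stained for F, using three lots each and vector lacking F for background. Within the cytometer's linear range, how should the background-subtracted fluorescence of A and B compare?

A will probably be brighter than B by much less than fivefold, and the two could look almost the same.

The reason is that your preparation will contain more than virions. Both forms of F are membrane-anchored, and sonicating the infected cells breaks their plasma membrane, ER and Golgi into F-bearing vesicles. A 500 × g spin removes nuclei and large debris but leaves most of these vesicles, and many will then pellet through sucrose with the virus. Adju-Phos adsorbs both, so the cytometer reports the total accessible F on each adjuvant particle, whatever its source.

Because titres and cellular expression match, equal infectious units will bring along similar amounts of cellular F. If B's virions contribute 1 unit of signal and the debris contributes D, the ratio is (5 + D)/(1 + D). For illustration, D = 1 gives threefold and D = 10 gives about 1.4-fold. I can't predict D exactly, but it is likely to be large when you disrupt the whole culture. The vector lacking F cannot subtract this signal, because its debris has no F either, and three lots will simply reproduce the bias.

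To compare incorporation, harvest supernatant without sonication, band the virions on a density gradient, and measure F relative to VSV N or M. Cells expressing F without virus, processed identically, would help you gauge the remaining vesicle carryover.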